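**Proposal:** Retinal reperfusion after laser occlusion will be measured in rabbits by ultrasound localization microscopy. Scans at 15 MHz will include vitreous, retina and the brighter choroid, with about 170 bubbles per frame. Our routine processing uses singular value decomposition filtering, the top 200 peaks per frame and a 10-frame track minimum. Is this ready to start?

**Review:** One step admits only the strongest candidates, although your subject is a weak signal. Criteria that suit full responses tend to record partial ones as absent, as when an HIV antibody's real activity is dismissed for never reaching 50% inhibition. Here, bubbles in reopened vessels would probably be outranked by choroid, clutter and noise, so recovery could resemble continued occlusion.

Please revise first. A cap of 200 can blank the retina even with fewer bubbles expected. Reconstruct a baseline scan, and any apparently unperfused one, without it, and compare retina with vitreous. Those maps are only diagnostic, because uncapping adds false localizations. To measure reperfusion, register, filter clutter, subtract the vitreous intensity's standard deviation and split flow directions before localizing, and drop any cap that frames commonly reach.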